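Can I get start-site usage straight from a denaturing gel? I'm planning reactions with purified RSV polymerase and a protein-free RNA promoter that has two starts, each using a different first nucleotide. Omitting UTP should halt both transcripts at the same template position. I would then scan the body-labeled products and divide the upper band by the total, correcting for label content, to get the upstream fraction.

That calculation overcounts upstream initiation. In this assay, some transcripts from the downstream start end up as long as upstream ones. Leaking past the first stop is the likeliest reason, but slippage hasn't been excluded.

Set up a matching reaction whose only label is the downstream start's initiating nucleotide, tagged with γ-32P, and skip phosphatase. Only a transcript's first nucleotide keeps that phosphate, so signal in the upper band reveals downstream RNA. Expose long enough to see it, judging by the body-labeled bands' relative strengths. Unless the upper band is convincingly blank, quote your fraction as "at most."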